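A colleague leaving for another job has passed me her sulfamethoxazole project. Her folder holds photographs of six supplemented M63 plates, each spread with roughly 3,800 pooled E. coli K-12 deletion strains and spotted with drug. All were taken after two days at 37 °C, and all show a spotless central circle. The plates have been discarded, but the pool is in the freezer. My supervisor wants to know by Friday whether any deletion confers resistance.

These photographs cannot answer the question, and I will say so on Friday. Two days suits most antibiotics, but a deletion that protects against a sulfonamide may allow only a crawl of growth within the circle. Colonies can take around a week. Six plates stopped early would all miss them alike.

So I will thaw the pool, spread about ten million cells per 10 cm plate, spot the drug, and score after seven days. Parent-only plates will stay beside them throughout, so that I can recognise background from new mutations or the drug losing its hold. The shortest adequate wait is unknown, which makes it worth tracking the difference in counts each day.

Next I will sequence up to about 48 colonies per plate and pursue genes that turn up in two or more. Each candidate needs another week, mixed 1:500 with parent, and should account for at least three of four colonies tested from the zone.

That means two weeks of incubation plus sequencing. If the circles stay empty, I can claim only that these conditions revealed no resistance.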